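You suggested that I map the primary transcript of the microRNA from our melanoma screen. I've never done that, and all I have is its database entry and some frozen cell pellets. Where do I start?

Start in a genome browser, because public data may give you most of the transcript before you thaw anything. Take the hairpin coordinates and strand from the database entry, check the genome build, and open the region in UCSC. Look at GENCODE transcripts, FANTOM5 CAGE peaks for start sites, H3K4me3 for promoters, and polyadenylation sites, using melanoma or melanocyte data where possible. The start can be tens of kilobases upstream. A hairpin inside a gene on the same strand probably shares that gene's transcript, although some have their own promoters.

Before ordering primers, search the complete T2T-CHM13 assembly with the mature sequence. A few human microRNAs, such as miR-1275 and miR-4466, also match transcribed ribosomal DNA repeats largely missing from older builds. Evidence that the repeats supply the mature RNA is mixed, so treat extra matches as candidates, and compare loci using nascent RNA reads (PRO-seq or NET-seq) extending beyond the shared sequence.

Next, extract RNA from one pellet by adding TRIzol while it is still frozen, treat with DNase, and check integrity, aiming for a RIN of 8 or more. Reverse transcribe 1 µg with random hexamers, then run PCR with primers flanking the hairpin and at intervals towards your predicted ends. Include a control without reverse transcriptase, since unspliced transcript looks just like genomic DNA, and use genomic DNA to confirm that the primers work.

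Once you have a signal, find the ends with 5′ and 3′ RACE. Choose a kit that selects for capped 5′ ends, and place nested primers a few hundred bases inside each predicted end. Clone and sequence about ten colonies per product, then connect the ends to the hairpin with overlapping RT-PCRs. An end right at the base of the hairpin is probably a Drosha cut.

The usual obstacle is low abundance, because primary transcripts are processed quickly. If the signal is weak, grow the line with the highest mature microRNA level and knock down DROSHA for about 72 hours, or isolate nuclear RNA from fresh cells. For a long or heavily spliced locus, sequencing that enriched RNA is often easier than walking along it by PCR.

Keep one pellet in reserve. When you have a candidate promoter, a convincing final test is to silence it with CRISPRi and see both the primary and mature RNA fall, since transcription alone doesn't prove that a locus supplies the mature RNA.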